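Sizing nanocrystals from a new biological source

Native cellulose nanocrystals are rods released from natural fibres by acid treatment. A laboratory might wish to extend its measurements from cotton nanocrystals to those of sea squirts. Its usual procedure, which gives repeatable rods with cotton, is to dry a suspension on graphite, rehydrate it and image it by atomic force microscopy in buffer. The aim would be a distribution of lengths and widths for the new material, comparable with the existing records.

Check the new material once on two supports before either extending or replacing the procedure. The reason comes from a different cellulose. Dried and rehydrated p-nitrophenyl-labelled chains, about six glucose units long, give poorly tracked round features on graphite and measurable sheets on mica. Both stand roughly 4 nm high. It is not settled whether native nanocrystals are affected, but if they are, a reasonable height could conceal unreliable lateral dimensions.

1. Deposit one batch on freshly cleaved mica and on graphite. Give a second piece of graphite only water.
2. Dry, rinse and rehydrate all three alike, following the laboratory's usual procedure.
3. Image several fields on each in tapping mode with the same probe, beginning with mica.
4. Rescan to see whether outlines persist. If they change, try reducing the force first.
5. Take several height profiles across each isolated, stable particle, and compare shapes and widths as well as heights.

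The blank shows what the preparation can produce without cellulose. If it carries round features too, do not count those features as nanocrystals. If round features appear only on loaded graphite, report that appearance depends on the support. Their absence from the blank does not prove that they are cellulose. If neither support shows rods, examine the batch and the deposition before measuring anything.

Any reported dimensions should name the support and state that the particles were dried and rehydrated. A deposit need not represent the entire suspension, so use cryo-electron microscopy when suspended shape is the question.

The cotton procedure should not be changed on the strength of the short-chain behaviour alone. For the sea squirt material, if only mica gives stable rods, measure every batch on mica and note the change in the records. If both supports give matching, repeatable rods, keep the existing graphite procedure.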